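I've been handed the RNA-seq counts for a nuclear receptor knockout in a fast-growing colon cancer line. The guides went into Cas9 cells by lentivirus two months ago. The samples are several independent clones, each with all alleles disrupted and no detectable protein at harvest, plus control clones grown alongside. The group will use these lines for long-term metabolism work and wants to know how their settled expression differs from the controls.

These are established null clones, and their settled state is the question. I'd worry about timing if I were seeking initial targets in a mixed pool, where a response can fade within a week. That varies between labs and needs checking with a time course. Here there are no functional cells to take over, and any compensation is part of what the group wants described. I'll run the ordinary knockout-versus-control comparison on the existing samples, treat clones as the biological replicates, and label the results as long-term differences.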